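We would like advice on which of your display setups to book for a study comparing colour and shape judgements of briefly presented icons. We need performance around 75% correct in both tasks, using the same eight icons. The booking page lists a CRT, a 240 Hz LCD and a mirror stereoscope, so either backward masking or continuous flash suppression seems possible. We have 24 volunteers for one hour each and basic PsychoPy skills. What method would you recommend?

Book the 240 Hz LCD and use backward masking. It gives timing steps of about 4.2 ms and is straightforward in PsychoPy. Continuous flash suppression needs alignment, varies widely between people, and can suppress colour and shape unequally.

- Make the eight icons from four shapes in two colours of similar luminance, if you can, and give both tasks two response options.
- Show an icon for four frames (17 ms), followed by a 200 ms mask of coloured icon fragments, so that both features are masked. Jitter its position.
- After practice with feedback, run a separate QUEST staircase on mask delay for each task, using 60 to 80 trials aimed at 75%. Use one delay between the two estimates for both tasks.
- Collect about 200 trials per task in counterbalanced blocks, rechecking accuracy between blocks, plus a short present/absent block. With breaks, this fits within an hour.

Pilot on three or four colleagues, because colour may stay easy even at the shortest delay. If so, make the colours more similar. Adjust colour and shape differences until both tasks are near 75% at one delay.

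Also pilot present/absent detection with half the trials blank, comparing each icon's d′ at intermediate delays. If the mask hides, say, blue icons better, people may answer "blue" whenever they see nothing, inflating colour accuracy but not shape. Adjust individual icons' contrast or stroke width until detection is similar, keeping those settings in both tasks. Matching may not remove all bias, so inspect errors by icon afterwards.

Screen for colour vision deficiency, code durations in frames, confirm that the display really runs at 240 Hz, and check for dropped frames. Choose the CRT if a photodiode shows sluggish LCD transitions, and the stereoscope only if you need suppression lasting seconds.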